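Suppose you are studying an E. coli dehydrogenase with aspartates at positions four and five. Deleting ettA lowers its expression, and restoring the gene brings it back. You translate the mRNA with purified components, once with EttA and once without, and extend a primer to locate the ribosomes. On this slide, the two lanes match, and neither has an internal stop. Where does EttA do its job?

You cannot tell yet, because this assay sees only ribosomes that hang on, and those aspartates may make them let go. So add a third lane containing EttA-EQ2, an ATPase-deficient version that locks onto ribosomes. Won't it freeze them at the start? Some, yes, but others can travel on and get caught at the obstacle. Now repeat all three lanes with asparagines replacing the aspartates. If an internal EQ2 band appears only with the aspartates, count back 15–16 nucleotides. That gives you the P-site codon where EttA probably acts.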